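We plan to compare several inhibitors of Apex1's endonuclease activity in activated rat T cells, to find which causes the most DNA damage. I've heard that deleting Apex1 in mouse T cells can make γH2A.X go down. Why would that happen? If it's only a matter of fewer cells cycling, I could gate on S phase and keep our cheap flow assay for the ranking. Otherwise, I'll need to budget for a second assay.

Nobody has established why it happens. Healthy proliferating mouse CD4+ cells stain strongly, and in lymph nodes, Apex1-deleted cells stain less despite more abasic sites and apoptosis. Losing the endonuclease activity causes the lesions, but the dim staining has more than one possible explanation. Your choice follows from how the number is produced.

1. The antibody detects phosphorylated H2A.X, which is a cellular response. It doesn't bind the abasic site itself.

2. Divide the live cells into groups by division number and DNA content. If group i holds a fraction fᵢ of them and has mean intensity sᵢ, the overall mean is S = Σ fᵢsᵢ.

3. S can therefore fall if cells shift into dimmer groups. Staining might mainly track replication, with fewer cells cycling and the most damaged already dead.

4. S can also fall if sᵢ falls. Repair signaling might weaken without the enzyme.

5. An S-phase gate controls for cell-cycle composition. It cannot recover dead cells or correct for weakened signaling, so it doesn't guarantee a valid ranking.

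6. An aldehyde-reactive probe labels abasic sites in extracted DNA. With a linear standard curve and equal DNA input, lesion density = (sample signal − intercept) / slope. This needs no response from the cell, so it works under either explanation.

The direction of the γH2A.X change varies among labs and is unsettled for inhibitors or rat cells, so check it in your cultures. Compare live treated and vehicle cells early and late, both overall and within the groups from step 2. If treated cells are equal or brighter overall, stop expecting a drop. If a drop disappears on matching, attribute it mainly to cycling. If it survives, reduced signaling gains plausibility.

Budget for the second assay. Label with a division dye, sort into 0, 1–2 and more than 2 divisions, and rank the compounds by abasic sites over vehicle within each group, with annexin V and cleaved caspase-3 reported alongside.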